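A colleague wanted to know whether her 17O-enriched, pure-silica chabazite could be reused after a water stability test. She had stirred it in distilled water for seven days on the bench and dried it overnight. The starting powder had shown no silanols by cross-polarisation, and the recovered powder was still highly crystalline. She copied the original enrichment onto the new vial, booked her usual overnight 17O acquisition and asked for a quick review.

Framework oxygen in a pure-silica zeolite trades places with oxygen in liquid water at room temperature while the crystal stays intact. Small amounts of water enter even hydrophobic pores, and Si–O–Si bonds open and close again. Neither her crystallinity check nor the absence of detectable silanols supports the number on the vial.

For chabazite stirred for a week, she should plan on an exchanged fraction, f, approaching one half. The signal per milligram falls to about 1 − f, and equal signal-to-noise needs 1/(1 − f)² times the scans. Her single night could become three or four. Chabazite is known to lose label, but this size is inferred from uptake and needs checking.

She should weigh the dry powder and compare its short-flip-angle 17O MAS intensity per milligram with a standard of known enrichment, allowing several percentage points of uncertainty. Triple-quantum MAS will confirm that the remaining label is in the framework, and 29Si NMR will assess damage separately. The vial should carry the measured value, and future stability tests should use unlabelled powder.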